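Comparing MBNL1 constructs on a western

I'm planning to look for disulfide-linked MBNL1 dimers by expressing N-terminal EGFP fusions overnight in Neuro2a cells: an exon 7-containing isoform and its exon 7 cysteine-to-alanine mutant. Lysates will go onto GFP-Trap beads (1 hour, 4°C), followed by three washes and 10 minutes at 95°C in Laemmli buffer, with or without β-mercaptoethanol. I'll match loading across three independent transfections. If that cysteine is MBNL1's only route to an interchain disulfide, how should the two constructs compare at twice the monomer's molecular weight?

Heating in SDS separates noncovalent partners but leaves disulfides intact unless a reductant is present. Could EGFP create the dimer itself? Its self-association is weak, with a dissociation constant of roughly 0.1 mM, and won't survive boiling. Its own cysteines are largely buried, and both constructs carry the same tag, so it is unlikely to explain a difference between them.

Without β-mercaptoethanol, the wild-type fusion should therefore show a band at about twice the monomer's molecular weight, alongside its monomer, while the cysteine-to-alanine mutant should show little or nothing there. With β-mercaptoethanol, that upper band should disappear, leaving both constructs as monomers of similar intensity.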